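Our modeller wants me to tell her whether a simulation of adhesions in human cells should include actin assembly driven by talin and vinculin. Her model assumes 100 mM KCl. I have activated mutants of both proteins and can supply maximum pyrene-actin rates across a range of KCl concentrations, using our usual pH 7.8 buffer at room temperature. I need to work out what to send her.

If I read her value off that salt curve, I will send a zero and she will delete the term. Nucleation in the cool assay is lost by 75 mM KCl, but the same mutants strongly promote polymerization in 100 mM at 37 °C and pH 7.0. That combination is where I must measure, with the buffer titrated warm.

I will keep one set at 25 mM KCl, 20 °C and pH 7.8 to catch a bad preparation. Both sets need actin alone, each single protein and the pair, particularly as the actin baseline is faster in the cell-like one.

A bulk rate won't give her a nucleation constant, since growth or breakage of filaments could contribute. That needs TIRF counts. I also need a profilin repeat, because profilin cuts the stimulation very sharply, though not to zero. Recovery isn't established for force-activated wild-type proteins, so those would need their own test.

I will ask her to keep the term for now, and send the warm rates with and without profilin, marked as mutant data.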